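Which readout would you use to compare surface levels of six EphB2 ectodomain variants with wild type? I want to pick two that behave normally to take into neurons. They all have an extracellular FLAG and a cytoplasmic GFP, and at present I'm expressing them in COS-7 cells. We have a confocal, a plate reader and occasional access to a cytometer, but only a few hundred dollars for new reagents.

I'd use flow cytometry on live cells stained for FLAG. Comparing surface FLAG at matched GFP separates trafficking from transfection efficiency, and your only purchase is a far-red anti-FLAG conjugate or secondary.

1. Transfect the variants and wild type in 12-well plates, with untransfected and GFP-only controls.
2. At 24 to 48 hours, lift the cells with PBS containing 2 to 5 mM EDTA, since trypsin can remove the tag.
3. Stain on ice for 30 to 45 minutes with anti-FLAG at about 1 to 5 µg/mL in PBS with 1% BSA. Avoid the M1 clone, which needs calcium. Wash, add secondary if needed, and include a viability dye.
4. Gate live singlets in the same low to moderate GFP window, and normalize median FLAG to wild type across three independent transfections.

If cytometer time is scarce, fix after staining and run the samples within a few days. A cell-surface ELISA on the plate reader also works, with parallel permeabilized wells for total receptor, though you lose per-cell matching.

Shortlist variants within roughly 20% of wild type, then use the confocal to check for ER retention or spontaneous clustering. Normal surface levels don't guarantee function, so spend any remaining money on ephrin-B1-Fc or ephrin-B2-Fc to confirm binding and clustering in your final two.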